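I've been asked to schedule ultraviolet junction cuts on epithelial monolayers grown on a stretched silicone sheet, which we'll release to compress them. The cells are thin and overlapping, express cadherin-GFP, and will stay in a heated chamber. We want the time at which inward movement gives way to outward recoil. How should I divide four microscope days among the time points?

Cooling during long sessions would be the obvious worry, but the chamber covers that. Less comfortable is that I'll aim by one label at a spot that may hold several things. Any response then belongs to everything damaged, and the mixture may change over a time course.

Nuclei could lie under these junctions, and could shift as the sheet adjusts. In the fly amnioserosa, nuclear hits correlate with outward movement in otherwise inward-moving tissue. The cause is unknown, so I can't assume our cells do likewise. If they do, I might date the return of tension too early.

I'll have a red nuclear marker added, and spend day one measuring the damage zone and cutting deliberately over and away from nuclei just after release. An excess of outward movement with hits would support the suspicion. On each remaining day I'll cover all time points, allowing for a stack before every cut to find a nucleus-free site, and another afterwards for blind scoring. Only cuts that spare nuclei will count towards the crossover time.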